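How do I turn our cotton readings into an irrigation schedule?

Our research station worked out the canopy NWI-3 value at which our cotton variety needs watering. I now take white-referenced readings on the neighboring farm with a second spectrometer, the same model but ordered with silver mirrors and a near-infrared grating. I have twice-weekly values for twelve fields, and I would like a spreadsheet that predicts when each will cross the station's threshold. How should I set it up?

**Best answer:** First put your readings on the station's scale. Different mirrors or gratings can offset a 970 nm index despite white referencing, so you could consistently water early or late. Evidence on the size is thin, so measure it.

Borrow their unit and read the same wet and dry canopies simultaneously with both. Plot station-minus-farm differences against pair means. If there is no trend, add the mean difference to your values. Otherwise, use Deming regression. Verify on fresh plots, then forecast threshold crossings from corrected values, allowing for calibration uncertainty.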